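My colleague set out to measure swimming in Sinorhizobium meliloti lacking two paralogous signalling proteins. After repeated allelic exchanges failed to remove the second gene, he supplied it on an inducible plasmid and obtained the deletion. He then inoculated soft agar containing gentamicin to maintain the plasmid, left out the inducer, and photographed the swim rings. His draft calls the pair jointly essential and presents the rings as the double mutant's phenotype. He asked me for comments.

Neither claim is secure yet. Allelic exchange can miss a viable mutant because crossovers favour one outcome or the mutant grows a little slowly. The rings may also reflect leaky expression, gentamicin or the cost of carrying a plasmid.

I would ask him to freeze the strain and attempt to cure it. He should dilute independent cultures 1:1,000 daily for several days in rich broth lacking drug and inducer, plate each passage, and keep the first gentamicin-sensitive colonies. PCR should verify both deletions and the absence of the plasmid and its gene.

Next he should compare genome sequences from the parent, the complemented strain and the cured isolates. Any additional mutation needs two tests. Does expressing the intact gene impair the cured strain's growth, suggesting suppression? Does disrupting it alone in the parent alter swimming?

He can then repeat the assay without additives, alongside plasmid-free wild type and single mutants, measuring growth too. Depletion, with residual protein measured, remains appropriate if only a control strain loses the plasmid, or if cured isolates are very sick or suppressor-dependent.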